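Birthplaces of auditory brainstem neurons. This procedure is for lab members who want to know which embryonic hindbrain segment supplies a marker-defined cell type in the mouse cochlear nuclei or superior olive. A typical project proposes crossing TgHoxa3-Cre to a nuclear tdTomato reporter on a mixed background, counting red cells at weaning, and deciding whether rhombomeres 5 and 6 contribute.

1. Add a separate MafB-Cre cross to the same reporter. Both lines are called r5/r6 drivers, but at E11.5 only MafB-Cre recombines all of r6. TgHoxa3-Cre may therefore miss an entire auditory cell type.
2. Collect embryos when your neurons are specified, and stain for Hoxb4 to find the r6/r7 boundary. Check that label fills r5 and r6, since coverage can vary with reporter, background and stage.
3. Set up Egr2-Cre as a third cross. It marks r3 and r5, which lets you separate r5 from r6.
4. In each animal, divide labeled cells of your type by all cells of that type. Scoring types separately keeps bright neighbors from hiding an unlabeled population.
5. Compare the patterns. All three drivers indicate r5. Both r5/r6 drivers without Egr2-Cre indicate rostral r6. Cells marked by MafB-Cre alone probably come from caudal r6.
6. Before assigning caudal r6, rule out r7 recombination and late Cre expression in those cells.
7. Reject an r5/r6 origin only if the cells remain negative under a driver whose complete coverage you have confirmed.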